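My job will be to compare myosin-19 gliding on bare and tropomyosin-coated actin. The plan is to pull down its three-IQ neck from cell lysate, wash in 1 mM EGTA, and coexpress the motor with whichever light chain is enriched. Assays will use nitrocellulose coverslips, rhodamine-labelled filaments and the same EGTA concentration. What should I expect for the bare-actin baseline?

We would be treating whatever remains after a treatment as everything that was there before it. Yet a step meant to clear away unwanted material can take lightly attached components too, leaving no sign of them. I'm reminded of bacteria treated with EDTA to help a fluorescent probe reach their walls. Some stop labelling altogether, possibly because the binding sites leave with the surface layer.

Our clearing step is the bead wash, and calmodulin is what probably leaves. So I expect an underoccupied neck, many stationary filaments, and perhaps a third of full speed. Any tropomyosin effect would be measured against a defective baseline.

Matching the EGTA between pulldown and assay won't protect me. The washed beads reveal the tightest partner, the regulatory chain, and can miss calmodulin completely, although it seems to occupy two of three sites when this motor runs in EGTA.

I'll add a pulldown in 1 mM calcium, for identification only, with an IQ-free control. Then I'll titrate both chains into gliding assays, singly and together, taking calmodulin from 0 to 10 µM. Surplus regulatory chain can slow the rescued motor, so I'll provide it only by coexpression, and compare the two kinds of actin with calmodulin on its plateau.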